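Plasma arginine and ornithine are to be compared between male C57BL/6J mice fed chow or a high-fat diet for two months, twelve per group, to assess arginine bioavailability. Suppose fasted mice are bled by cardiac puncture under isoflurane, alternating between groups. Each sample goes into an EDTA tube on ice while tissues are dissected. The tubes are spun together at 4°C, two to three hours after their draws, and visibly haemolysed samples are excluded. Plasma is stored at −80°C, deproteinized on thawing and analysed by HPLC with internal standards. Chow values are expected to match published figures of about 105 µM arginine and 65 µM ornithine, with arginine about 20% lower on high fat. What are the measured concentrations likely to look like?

Let's follow the sample from the mouse. Fasting limits the contribution of the last meal, and although isoflurane can shift metabolism, both groups receive it. Alternating the draws balances time of day. Internal standards correct for analytical recovery, but they can't restore anything lost before they are added.

That makes me look at the wait. Arginase turns arginine into ornithine, and excluding red samples deals with gross haemolysis. But the enzyme can also come from the liver or from tissue damaged by the needle, without colouring the plasma. A fatty liver may leak more of it, so equal waiting needn't mean equal loss.

Would EDTA stop it? Arginase needs manganese, but it holds the metal in its active site, and chelation in cold, neutral blood is unlikely to strip it promptly. So the tube prevents clotting without reliably preserving arginine.

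Then we're relying on the ice, which might slow the reaction about tenfold. The expected diet difference is only 21 µM, and losing that much over 150 minutes takes just 0.14 µM per minute. We have no measurement putting the residual activity safely below that. Such a loss would turn 105 µM arginine and 65 µM ornithine into about 84 and 86, dropping their ratio from 1.6 to 1.0. A healthy chow sample would then resemble the predicted high-fat result. Freezing only pauses the enzyme, which gets another opportunity during thawing.

So I'd expect arginine below the true values and ornithine above them, with their sum better preserved than their ratio. The size of the shift is uncertain, but it could exaggerate or even create the diet effect, and I wouldn't read those numbers as circulating concentrations.

I'd change the handling by spinning each tube cold within minutes of its draw, then deproteinizing the plasma immediately, with internal standards added, before freezing it.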